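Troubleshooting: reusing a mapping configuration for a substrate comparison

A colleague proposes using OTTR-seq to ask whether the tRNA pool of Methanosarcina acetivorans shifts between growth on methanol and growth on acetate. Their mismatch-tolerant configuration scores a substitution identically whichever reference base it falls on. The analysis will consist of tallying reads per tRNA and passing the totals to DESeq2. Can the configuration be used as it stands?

Yes. Separate treatment of the bases matters when mismatch rates become evidence of modification. In archaeal OTTR-seq, G and C sites with no recorded modification commonly reach significance above 5%, so one cutoff for every base invites spurious calls.

This experiment draws its conclusion from how many reads each tRNA receives, and no nucleotide is being judged modified. Per-base rate cutoffs would have nothing to act on. Leave the substitution scoring alone, map both sets of libraries identically, and run the methanol versus acetate comparison on the totals.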